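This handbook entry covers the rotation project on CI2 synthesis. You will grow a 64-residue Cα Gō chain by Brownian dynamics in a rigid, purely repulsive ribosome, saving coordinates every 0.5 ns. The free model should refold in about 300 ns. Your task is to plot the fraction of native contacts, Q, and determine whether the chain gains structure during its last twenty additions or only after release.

1. Match the experimental folding free energy by scaling contact energy and dihedral barriers together. An overstabilized chain can lodge in the tunnel partly folded.

2. Set elongation to 100 ns per residue, and give this setting the most care. A shorter interval looks conservative because it leaves less time to fold, yet at around 10 ns it produces artificially high Q that resembles cotranslational structure.

3. Run about 50 independent trajectories, continuing each after release. There is no need to spend 1,000 ns per residue, since the synthesis profile will be essentially the same.

4. Average Q by chain length, keeping released chains separate so that folding in solution is not counted as folding on the ribosome.

5. Whenever you alter the setup or shorten the interval, add about five runs with a tenfold longer interval, because convergence is no longer assured. Slow down and repeat until the mean profiles agree within sampling uncertainty.

For the project as described, submit the jobs at 100 ns per residue.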